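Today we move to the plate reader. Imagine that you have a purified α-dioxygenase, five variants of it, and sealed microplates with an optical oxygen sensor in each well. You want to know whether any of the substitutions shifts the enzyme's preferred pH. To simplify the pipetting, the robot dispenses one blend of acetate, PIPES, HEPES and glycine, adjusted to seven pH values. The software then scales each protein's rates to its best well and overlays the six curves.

Notice that PIPES and HEPES go into every well. These sulfonate buffers can inhibit α-dioxygenases, as can MOPS and phosphate, whichever instrument reads the oxygen. Will scaling rescue you? It will only if inhibition is equal at every pH, and changing protonation gives you reason to doubt that. A plateau can come out looking like a spike, and an apparent shift could be altered buffer sensitivity.

So give the robot separate reservoirs. At a final 0.1 M, use acetate for pH 4–6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Hold substrate, detergent and temperature steady, and confirm the pH before and after the run. Every protein gets pH 9 wells in both Tris and glycine. Draw one line per buffer from the unscaled initial rates, because a gap at the same pH exposes the buffer's contribution.

Our knowledge here rests on only a few enzymes. If you want your blend back, first show that it gives the same rates as the single buffers for each variant over the whole range.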